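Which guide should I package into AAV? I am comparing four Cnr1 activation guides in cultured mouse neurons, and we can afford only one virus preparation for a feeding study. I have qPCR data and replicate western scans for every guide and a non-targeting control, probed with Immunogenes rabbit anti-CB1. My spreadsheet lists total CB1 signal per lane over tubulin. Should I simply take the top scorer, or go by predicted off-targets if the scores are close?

Go back to the scans and score the ~45 kDa band by itself before ranking anything. With this antibody, successful activation tends to boost that faint band roughly two- to fivefold, with almost no movement in the dominant ~33 kDa band. Even knockout validation cannot ensure that a band follows increased expression.

Your totals therefore squeeze the guides together. A band with control share f and fold change F moves the total by 1 + f(F − 1). Supposing f is 0.1, guides giving twofold and fivefold increases would score 1.1 and 1.4, close enough for blot noise to swap them. Ranking on the dominant band would tell you even less.

Confirm linearity for each band with diluted lysate. Then take each band over tubulin and divide by its own non-targeting average. Rank on ~45 kDa, keep ~33 kDa in the table, and use qPCR to check direction only. Predicted off-targets can break any remaining tie.

This behavior has not been consistent across labs, so retest your best two guides in new cultures, ideally with another CB1 antibody, before paying for virus.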